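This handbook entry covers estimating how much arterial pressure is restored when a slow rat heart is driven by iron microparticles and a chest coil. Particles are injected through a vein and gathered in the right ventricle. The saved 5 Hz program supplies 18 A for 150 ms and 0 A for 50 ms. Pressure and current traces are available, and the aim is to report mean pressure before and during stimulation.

The 50 ms gap is probably too short. Loose particles seem to excite the heart by slackening and then striking its wall. A field that is on most of the time keeps them in place but triggers hardly any beats, so the pressure average would mostly describe an unpaced heart.

1. Hold a steady current through injection and for 30–60 seconds more, because pulsing gathers particles poorly.
2. Reprogram square pulses to 40 ms at double that current, followed by 160 ms at zero. This long release matters most. Add no holding current, since that also suppresses capture.
3. Verify zero current between pulses and use a low-coercivity core, so that no field lingers.
4. Identify pressure beats locked to the pulses, because the ECG will contain artifacts.
5. Subtract mean prestimulation pressure from the mean over the captured stretch, and report its duration. Expect seconds, as release allows some washout.

The best gap is not established. Check yours by running the old and new programs in turn on one injection.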